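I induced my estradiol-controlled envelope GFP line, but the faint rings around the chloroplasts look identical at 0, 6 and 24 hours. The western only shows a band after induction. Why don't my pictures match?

The rings are most likely chloroplast autofluorescence, which can outline the organelle in the GFP channel even though chlorophyll peaks in the red. They are there before the western detects any protein and don't change afterwards, so your induction is probably working, with the real signal hidden under the background. Leaky expression is unlikely given your blank uninduced lane.

The quickest test is to image wild type beside your 0 and 24 hour samples at identical settings. If wild type has rings too, they are background. Standard GFP settings can still show them, so try exciting at 482 nm and detecting at 525 to 542 nm. The best window depends on your microscope, so adjust until wild type rings fade while a known GFP sample stays bright. Collect chlorophyll separately at 650 to 700 nm. Keep the pinhole near 1 Airy unit and use undamaged tissue, since wounded cells fluoresce green. If wild type has no rings, check that auto exposure or display scaling isn't making a weak leak and a strong induction look alike.

If the background is gone but you still see no induction, you may be looking at the wrong cells. Estradiol uptake is often patchy, and a western pools the whole sample. Submerge seedlings or infiltrate leaves with 10 to 20 micromolar estradiol, include a solvent control, and search several fields at 24 and 48 hours. Epidermal plastids are a good place to start because they have less chlorophyll. Real envelope GFP often shows loops or stromules, but a crisp outline alone doesn't prove it is GFP.

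The other possibility is that the fusion is made but is too scarce or poorly folded to see. Check that your band is full length, since one near 27 kDa suggests free GFP, which wouldn't mark the envelope.

Before calling any ring GFP, check its lifetime or spectrum against known GFP and wild type chloroplasts. GFP typically has a lifetime of 2 to 3 ns and the background is usually shorter, so time gating, if available, removes much of it. A spectral scan showing a peak near 510 nm only after induction would also confirm weak GFP.

If nothing emerges, try a stronger independent line, or establish the location by anti-GFP immunogold labelling. Blotting chloroplast fractions alongside an envelope marker also helps, but probe for plasma and vacuolar membranes too, as they can contaminate the fractions.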